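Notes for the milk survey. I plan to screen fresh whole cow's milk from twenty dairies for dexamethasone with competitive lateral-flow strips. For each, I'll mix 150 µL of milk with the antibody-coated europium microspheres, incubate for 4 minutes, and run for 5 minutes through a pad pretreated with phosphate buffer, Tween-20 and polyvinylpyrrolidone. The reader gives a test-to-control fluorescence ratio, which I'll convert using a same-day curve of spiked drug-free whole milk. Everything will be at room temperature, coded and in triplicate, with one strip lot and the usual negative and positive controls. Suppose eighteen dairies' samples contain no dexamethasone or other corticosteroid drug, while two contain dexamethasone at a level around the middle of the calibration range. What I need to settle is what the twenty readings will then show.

Dexamethasone occupies antibody on the microspheres, reducing capture at the test line, so more drug gives a lower ratio. Could natural cortisol mimic it? Milk contains only traces, dexamethasone antibodies generally bind it much more weakly, and the calibration milk carries a similar background. Fat and protein effects are likewise largely shared with the whole-milk standards, so neither should approach a mid-range signal.

All strips should have valid control lines. Eighteen samples will give high ratios near the zero standard and read below the detection limit. The other two will give clearly lower ratios in all three replicates and screen positive, converting to approximately their true mid-range concentrations.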